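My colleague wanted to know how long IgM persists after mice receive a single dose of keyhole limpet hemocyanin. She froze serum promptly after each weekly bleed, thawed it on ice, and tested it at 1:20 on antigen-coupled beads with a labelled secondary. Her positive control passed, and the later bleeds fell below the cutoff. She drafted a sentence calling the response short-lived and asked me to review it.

That conclusion is premature. Promptly frozen serum retains complement, which can suppress bead signals roughly two- to tenfold, hiding a waning response while strong controls still pass. Further dilution may recover plentiful IgG, but scarce IgM stays hidden. She should heat aliquots at 56°C for 30 minutes and retest at 1:20, using a cutoff of the mean plus three standard deviations of about 25 equally heated negatives. Because the benefit varies between laboratories, she should first run unheated aliquots alongside and confirm that heating improves separation from negatives.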